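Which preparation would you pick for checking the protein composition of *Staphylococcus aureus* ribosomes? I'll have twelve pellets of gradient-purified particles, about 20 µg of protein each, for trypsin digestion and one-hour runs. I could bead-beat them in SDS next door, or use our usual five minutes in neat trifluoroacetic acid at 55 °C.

**Best answer:** With any purely chemical extraction, ask what stands between reagent and target, since shielded material reads as missing. Poor penetration is possibly why RNA probes overlook faint expression in the dense facial tissue of whole mouse embryos. And with whole *S. aureus* cells, your acid method can give about a third of the peptides that beads give, despite full killing and normal yield, perhaps because the wall resists it.

That is a problem of getting proteins out of cells, however, and your ribosomes will already be purified. There will be no wall left for beads to break.

Use the acid. Dissolve each pellet in 50 µL, heat as usual, neutralise with 450 µL of 2 M Tris base, and go on to your normal digestion.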